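Buffer reads almost dark in a luminescent assay for tagged protein, but delivery particles with no tag can give clear light. Their own proteins may weakly activate the detecting enzyme. An analyst who subtracts only the buffer therefore overestimates the tagged cargo, especially when there is little of it.

Plant breeders face something similar when they shake stem pieces in a drug to double their chromosomes. Some shoots can double with solvent and shaking alone, possibly from stress. The mechanisms differ, but in each case the reference leaves out a carrier or procedure that contributes to the result.

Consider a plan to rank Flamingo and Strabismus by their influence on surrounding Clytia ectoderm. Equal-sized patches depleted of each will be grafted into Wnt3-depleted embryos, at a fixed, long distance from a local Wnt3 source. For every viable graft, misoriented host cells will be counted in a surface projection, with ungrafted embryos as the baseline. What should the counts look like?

This baseline lacks the whole intervention, so each count combines the effect of the missing protein with that of inserting tissue. The graft is the carrier here, and misoriented cells are the light or the doubled shoots. Some counts may be very large for reasons unrelated to either gene's role in polarity, and whichever group heals worse could rank first.

In Clytia, an incompletely integrated graft can serve as an aboral pole without knockdown, probably through strain or altered adhesion. Even distant cells turn their aboral sides towards it, making a radial pattern. Core polarity knockdowns, on limited evidence, reverse cells aboral to the patch and spare oral and lateral neighbours. Both patterns include reversal behind the graft, so the flanks must be examined.

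Keep the long distance, because nearby Wnt3 masks the knockdown effect, and add control grafts. Subtracting their average is insufficient, since a knockdown might itself impair integration. Before counting, reconstruct cortical actin in uncompressed embryos and flag protrusions, rosettes and smooth borders lined by elongated cells. Report the flagged fraction for each treatment, and rank the genes using only flush, unflagged grafts.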